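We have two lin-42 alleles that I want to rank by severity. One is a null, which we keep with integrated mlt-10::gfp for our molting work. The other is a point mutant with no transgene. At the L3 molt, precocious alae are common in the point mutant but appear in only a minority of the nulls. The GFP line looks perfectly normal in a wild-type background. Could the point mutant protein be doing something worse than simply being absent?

Best answer: Your strains differ in a reporter as well as an allele, and that could reverse the ranking. Unmarked lin-42 nulls almost always make precocious alae, but with multicopy mlt-10::gfp you should expect only about a quarter to do so. A normal wild-type carrier cannot reveal this, because it has no early alae to suppress.

Cross the array out. Then grow the unmarked null, marked null and point mutant in parallel, hatching them sparsely on food. At a verified L3 molt, use DIC to record whether alae are missing, partial or complete. Apply Fisher's exact test to both overall and complete-alae frequencies, since alleles can match on one and differ on the other. Twenty animals each should uncover a large reporter effect, while a close ranking may need 100 or more. Rank only the unmarked strains.

Switching to scm::gfp would probably erase the phenotype almost entirely. The elt-5::his-24::mCherry reporter seems harmless despite also being hypodermal. These effects are documented for a single null allele, so check any marker separately in your point mutant.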